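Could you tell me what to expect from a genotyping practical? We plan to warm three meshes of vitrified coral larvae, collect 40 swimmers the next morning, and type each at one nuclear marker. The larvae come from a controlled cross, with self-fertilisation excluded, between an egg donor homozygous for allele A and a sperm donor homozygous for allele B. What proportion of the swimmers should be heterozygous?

Expect all of them to be, though it's worth asking whether 40 bodies means 40 individuals. When a treatment can divide its subjects into living pieces, some get sampled repeatedly. Vitrified coral larvae can apparently break into smaller, normal-looking swimmers, which would exaggerate a survival figure, and yours may well do so.

To distort a proportion, however, the repeated individuals must differ from the others in the trait being scored. Every larva from your cross received A from one parent and B from the other, and any piece of it carries that same pair. Sampling one larva three times changes nothing.

Collect your swimmers and type them as planned. Apart from failed reactions, the class should find 100% AB.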